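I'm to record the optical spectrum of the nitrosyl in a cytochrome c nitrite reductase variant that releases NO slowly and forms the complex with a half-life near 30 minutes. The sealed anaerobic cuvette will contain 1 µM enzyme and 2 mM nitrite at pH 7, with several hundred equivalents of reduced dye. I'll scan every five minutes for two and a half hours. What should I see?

A product that keeps falling apart has to be remade, which makes me ask whether it will ever build up. It fails to when remaking it exhausts some necessary supply. That is the trouble in concentrated EPR samples of such variants, where NO loss burns through two equivalents of reductant and leaves half the sites or more without nitrosyl.

My cuvette has hundreds of equivalents, though. Slow release from so little enzyme will leave ample reduced dye, so a heme that loses NO will be reloaded from nitrite.

I therefore expect the heme absorbance to grow at 375–380 nm and fall near 410 nm, with the main phase about three quarters complete at one hour and 97% complete at the end. I'll run the mixture as specified, subtract the dye's contribution as usual, and take the plateau as the nitrosyl spectrum.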